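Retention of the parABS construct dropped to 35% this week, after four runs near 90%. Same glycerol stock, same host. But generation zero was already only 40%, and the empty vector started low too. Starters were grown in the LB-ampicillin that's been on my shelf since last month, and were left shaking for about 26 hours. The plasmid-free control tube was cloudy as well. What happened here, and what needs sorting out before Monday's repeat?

Your starter selection almost certainly failed, since the plasmid-free control grew. Ampicillin decays on the shelf, and beta-lactamase would have cleared the remainder early in those 26 hours. Going from 40% to 35% suggests the construct is still fine, but exclude this run.

Before Monday:

1. Discard that bottle and add fresh ampicillin or, better, carbenicillin at 100 µg/ml on the day.
2. Check that the plasmid-free host fails to grow in it, and include an uninoculated tube to catch contamination. If only the host grows, restreak it from a clean stock.
3. Streak both strains from glycerol onto fresh selective plates.
4. Grow single-colony starters for 12 to 14 hours at most, then wash into drug-free medium.

Expect at least 95% at generation zero for the parABS construct.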